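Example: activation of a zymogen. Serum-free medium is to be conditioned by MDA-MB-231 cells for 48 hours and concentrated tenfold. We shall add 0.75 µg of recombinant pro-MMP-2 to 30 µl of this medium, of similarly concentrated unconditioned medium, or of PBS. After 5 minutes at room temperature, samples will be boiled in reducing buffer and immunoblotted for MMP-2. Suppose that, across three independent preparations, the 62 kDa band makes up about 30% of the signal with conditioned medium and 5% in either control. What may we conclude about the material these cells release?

The obvious reading is that the cells release something that processes pro-MMP-2. Could their own MMP-2 supply the extra 62 kDa signal instead? The rise from 5% to 30% corresponds to roughly 190 ng of protein. Even at a generous 100 ng/ml before concentration, endogenous MMP-2 would contribute only about 30 ng in 30 µl, and much of that would be the proform. It is far too little to explain the shift. The unconditioned control also excludes the medium itself and the concentration step. We may conclude that material released by these cells promotes rapid conversion of pro-MMP-2 to the 62 kDa form, the size of the active enzyme.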